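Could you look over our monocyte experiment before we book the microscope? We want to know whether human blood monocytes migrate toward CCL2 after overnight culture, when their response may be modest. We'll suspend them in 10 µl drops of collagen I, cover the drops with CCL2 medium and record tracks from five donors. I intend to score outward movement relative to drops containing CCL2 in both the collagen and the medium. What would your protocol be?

Add drops with CCL2 only in the gel and drops with no CCL2, and make these your references for direction. Your intended control may itself show outward movement. Human neutrophils in collagen droplets drift slightly outward under equal attractant, and if monocytes do likewise, your score could conceal a modest response. That extension is not established, so measure it as you go.

Split each donor's cells four ways: medium-only CCL2 for the gradient, gel-only for the reversal, both for the uniform condition and neither for the baseline. Use a single concentration. Begin imaging as soon as the medium goes on, with identical frame intervals and analysis windows. Twenty minutes is the window used for neutrophils; if monocytes need longer, extend it for every condition.

Extract speed and outward velocity from the tracks. For the latter, subtract each cell's starting distance from the drop center from its final distance, divide by elapsed time, and average.

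Test for faster movement by comparing uniform and baseline speeds. For direction, look for outward movement above baseline in the gradient drops and inward movement in the reversed drops. No outward bias can explain the latter. Give uniform drift its own entry in the results.

Next, set the uniform, baseline and gradient velocities side by side for each donor. Should the drift be consistently negligible relative to the gradient response, keep your original score. If not, present gradient minus baseline as a possible overestimate and gradient minus uniform as a possible underestimate.

These comparisons won't reveal why cells drift. Attractant sticking to collagen could create a real gradient, or the drop's geometry or fibers could bias movement without one. Subtraction would be right in the second case, and the expanded design has no demonstrated advantage in accuracy.

Accept chemotaxis if the gradient response clearly exceeds uniform drift at comparable speeds. If the two subtractions lead to different conclusions, accept it only when reversed drops consistently show inward movement, and otherwise call it unresolved.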